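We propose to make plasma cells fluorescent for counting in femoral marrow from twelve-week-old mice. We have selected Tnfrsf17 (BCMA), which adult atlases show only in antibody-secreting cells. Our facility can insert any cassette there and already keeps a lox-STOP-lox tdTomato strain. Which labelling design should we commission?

Review: The evidence for specificity covers one stage of life. Markers often prove to be shared in settings nobody surveyed, and other cells then get counted as the target. In macaque cortex, for example, the pyramidal-neuron antibody SMI-32 also stains cells that are probably interneurons.

Here the unsurveyed setting is the embryo. Using your tdTomato strain requires Cre, which would preserve embryonic expression permanently and inflate your count roughly a hundredfold or more.

Constitutive BCMA-Cre in fact labels the entire mouse, probably through brief transcription in 4- to 8-cell embryos. Commission a direct fluorescent knock-in, and confirm that positive cells are CD138+TACI+. Its clean adult pattern will not vouch for any later Cre line. For that, first examine expression at each stage from oocyte through early post-implantation development.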